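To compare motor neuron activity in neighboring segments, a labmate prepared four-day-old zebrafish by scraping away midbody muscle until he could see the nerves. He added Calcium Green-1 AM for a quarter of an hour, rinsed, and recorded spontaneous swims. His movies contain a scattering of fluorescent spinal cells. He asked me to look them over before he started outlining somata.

Uncovering nerves is the customary way to improve access, but here it can cut the very axons believed to collect the dye. It may also let dye reach interneurons, so his scattered cells have uncertain identities. Their firing during swims would not settle the matter.

I suggested fresh larvae with two changes: take off nothing but skin, and extend loading to a whole hour. He should peel both flanks under 0.02% tricaine and cover the muscle with 50 µg/mL dye, away from light. That solution is a 1:50 Ringer's dilution of 50 µg in 20 µL of Pluronic F-127:DMSO (1:4). Washing, paralysis in 0.1 mM α-bungarotoxin and anesthetic washout follow. He can then image at 20 Hz and pick up the nerve at a cleft between intact muscle segments.

This should reveal the large majority of local motor neurons without strongly marking sensory cells. Validation is sparse and used Rhod-2 AM as a stand-in, so I recommended checking that dye against a GFP motor neuron reporter in his own hands.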